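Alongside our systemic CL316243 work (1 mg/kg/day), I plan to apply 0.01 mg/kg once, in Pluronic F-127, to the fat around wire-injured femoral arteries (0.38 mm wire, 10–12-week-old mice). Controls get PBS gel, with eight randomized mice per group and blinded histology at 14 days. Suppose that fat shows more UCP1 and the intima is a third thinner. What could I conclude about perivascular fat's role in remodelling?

The first thing I would weigh is escape from the gel. A 25 g mouse receives about 0.25 µg, which is one hundredth of a single daily systemic dose and about 1,400 times less than a 14-day course. CL316243 is potent, and some will reach the circulation, so a brief metabolic response is possible. To explain your result, however, that exposure would have to change distant fat enough to alter two weeks of remodelling, which is unlikely. In an illustrative 50 µL of gel, the same amount is roughly 10 µM, so exposure strongly favours the adjacent tissue. UCP1 in contralateral and inguinal fat would be a simple check.

The other question is which local cells respond. The drug also reaches the artery, where β3 signalling could influence endothelial recovery. Adipocytes are the likeliest target, given their abundant receptors and the removal of endothelium by the wire, but increased UCP1 shows only that the fat responded. It does not show that UCP1 caused the protection.

You could reasonably conclude that local β3 stimulation promotes browning of perivascular fat and reduces neointimal thickening by about a third, supporting a protective role for that fat. The PBS gel controls for the vehicle and surgery, and body-wide fat activation is an unlikely explanation at this dose. To go further and claim that the fat is required, you would need to show that the benefit disappears after removing it or deleting Adrb3 in adipocytes.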